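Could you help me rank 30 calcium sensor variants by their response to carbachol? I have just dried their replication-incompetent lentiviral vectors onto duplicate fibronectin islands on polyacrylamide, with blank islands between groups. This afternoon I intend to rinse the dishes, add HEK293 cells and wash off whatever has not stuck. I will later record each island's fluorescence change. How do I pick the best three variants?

Drop both washes first. They can spread constructs between islands, blending the responses you want to rank, whereas undisturbed vector largely stays put. Gently seed the unrinsed dishes today at about 40% confluence, leave them still for 30 minutes at room temperature, and incubate without changing the medium.

Support for this is only qualitative, so check the fraction of cells that fluoresce on your blanks after two to three days. If it is low, rank variants by fluorescence change divided by baseline, and choose the top three whose duplicates agree.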